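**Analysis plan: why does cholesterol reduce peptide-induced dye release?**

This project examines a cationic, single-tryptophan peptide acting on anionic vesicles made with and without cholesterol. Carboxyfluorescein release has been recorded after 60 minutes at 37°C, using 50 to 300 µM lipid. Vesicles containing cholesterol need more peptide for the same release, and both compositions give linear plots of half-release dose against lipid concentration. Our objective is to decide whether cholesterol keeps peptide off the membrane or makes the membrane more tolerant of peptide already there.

Release data arise when peptide binds, disturbs the bilayer and lets dye escape irreversibly. They therefore combine the two effects we want to separate. Partition coefficients from equal-release lines are only apparent and can exceed fluorescence values severalfold. Because this gap has limited support and no proven cause, we will measure binding for each composition without assuming that errors cancel.

1. We will reproduce the undiluted assay mixtures without dye, keeping buffer, temperature and timing unchanged.
2. We will record stirred emission spectra with 280 nm excitation and remove the matching vesicle background.
3. A buffer-only peptide standard will define the position and width of a log-normal free band. Sample fits will vary its amplitude and add an adjustable bound band.
4. We will calculate free peptide as F = standard concentration × (sample free amplitude/standard amplitude), and coverage as x = (total peptide − F)/lipid.
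5. We will interpolate between conditions, since partitioning may change non-monotonically with either concentration.

Finally, we will plot release against x. Overlapping curves will support reduced binding, whereas less release at equal x with cholesterol will support greater tolerance.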